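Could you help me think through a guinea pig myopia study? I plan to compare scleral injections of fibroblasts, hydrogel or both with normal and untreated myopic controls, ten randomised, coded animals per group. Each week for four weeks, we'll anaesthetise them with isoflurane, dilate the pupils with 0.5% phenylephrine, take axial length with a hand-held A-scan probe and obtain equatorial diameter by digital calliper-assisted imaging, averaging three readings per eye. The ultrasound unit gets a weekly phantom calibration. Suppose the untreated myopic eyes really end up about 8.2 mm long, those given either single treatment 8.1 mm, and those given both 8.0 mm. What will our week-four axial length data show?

An A-scan times echoes from the cornea, lens and retina and converts them to distances using the speed of sound in each part of the eye. With a suitable probe and a still animal, individual readings typically repeat to roughly 0.05 to 0.1 mm, and averaging three reduces that scatter.

Since your differences are only 0.1 to 0.2 mm, it is natural to wonder about the examiner's hand. Pressing on the cornea shortens the reading, and so, usually, does aiming off axis. To create or cancel a group difference, though, technique would have to vary with treatment. Your animals are randomised, coded and anaesthetised alike, so habitual pressure shifts every group about equally, while the phantom checks for instrument drift. What remains is random error. If that and biological variation together give a standard deviation of roughly 0.1 mm, each group mean has a standard error of about 0.03 mm, and a difference between groups about 0.045 mm.

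Your week-four means should therefore be close to the real values: about 8.2 mm in untreated myopic eyes, 8.1 mm with either single treatment and 8.0 mm with both, perhaps all reading slightly short. Individual eyes will overlap between groups. The 0.2 mm benefit of the combination should stand out clearly, and the 0.1 mm steps should be visible in the means, although each may not reach significance with ten animals.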